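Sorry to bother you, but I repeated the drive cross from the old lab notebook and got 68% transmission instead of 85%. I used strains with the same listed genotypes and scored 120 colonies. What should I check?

Check first for unsporulated parental cells surviving in your spore preparation, especially if you used random spores. You still have drive, but the gap is probably more than chance: 68% of 120 has a 95% confidence interval of roughly 59 to 76%. Do look up the notebook's raw counts, though, because 85% from a few dozen colonies is itself quite uncertain.

Surviving parents can pull the ratio down considerably. If one colony in five were the sensitive parent, that alone would turn 85% into 68%. Score an unlinked marker or two on your existing plates, looking for an excess of parental combinations. Also put each parent alone through your spore treatment, which should leave essentially no colonies. If some survive, use fresh glusulase followed by 30% ethanol for about 10 to 30 minutes, assuming this is fission yeast, and confirm good sporulation before harvesting.

Next, compare scoring and conditions. Diploid or disomic colonies can carry both alleles and distort the count, particularly if the marker is on the sensitive chromosome, so check whether the original excluded them. Test your selective plates with both parents, and pick colonies of all sizes. Match the mating medium, temperature and days before harvest, since these can affect the result. If either parent is homothallic, selfing will also contribute spores that never experienced drive.

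Then consider the strains, since matching listed genotypes can hide a suppressor, a different driver allele or a marker farther from the driver. With a wtf driver, gene conversion during an earlier cross can turn a paralog into an antidote. An unlinked one in either parent rescues about half the spores that would have died, enough for a drop of roughly this size. Streak the exact original stock numbers from the freezer, and verify the driver locus and mating type.

For the repeat, run the original pair beside yours, with three independent crosses and about 200 colonies each. If only yours is low, swap one parent at a time to find the responsible strain. For a wtf driver, then sequence that strain's closest paralogs, antidote-only ones first, looking for tracts copied from the driver. A match is only suggestive, so check that deleting the suspect restores drive. If both pairs are low, dissect 30 to 40 tetrads. Strong drive in tetrads implicates the spore preparation, whereas about 68% again suggests that is the true value under your conditions.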